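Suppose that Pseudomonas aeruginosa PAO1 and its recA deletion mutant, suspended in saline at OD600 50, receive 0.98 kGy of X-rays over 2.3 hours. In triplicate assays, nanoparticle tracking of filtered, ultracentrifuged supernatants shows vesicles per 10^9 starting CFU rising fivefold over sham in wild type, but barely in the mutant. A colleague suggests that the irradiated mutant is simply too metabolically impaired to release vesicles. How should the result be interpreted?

Let's sit inside one of these cells. We are crowded in saline, with little food and soon little oxygen, as are our sham counterparts. Then roughly 7 Gy arrives every minute, so DNA damage begins early and keeps accumulating. In the wild type, RecA assembles on single-stranded DNA and promotes cleavage of LexA and PrtR. Losing PrtR switches on the pyocin cluster, including its endolysin, and some cells burst, leaving membrane fragments that close into vesicles. Starvation may limit this response, but only a minority of cells need to complete it. In the mutant, the same damage arrives and the switch stays off.

Could the mutant simply be too sick? It will lose colony-forming ability sooner, and degradation of unrepaired DNA may reduce its gene expression. But this dose should leave few colony formers in either strain, and losing the ability to divide is different from losing metabolism. Both strains take the same direct damage to proteins and membranes, which is modest at about 1 kGy. Our colleague needs a mutant-specific shutdown early and deep enough to erase nearly the whole increase. That is possible but less likely, since even a vigorous recA mutant would lack the trigger. Dividing by starting CFU also keeps differential killing out of the denominator.

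What reaches the counter? Pyocin tails and lysis debris can pass the filter and pellet with vesicles. The slender tails scatter weakly, so they are unlikely to explain the whole rise, although they could affect its exact size.

We should therefore read this as RecA-dependent, radiation-induced vesicle release, most likely through damage-triggered explosive lysis, with metabolic impairment an unlikely main cause. The counts alone do not prove that route. To establish it, we would test an endolysin deletion mutant, which retains DNA repair but should lose most of the increase.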